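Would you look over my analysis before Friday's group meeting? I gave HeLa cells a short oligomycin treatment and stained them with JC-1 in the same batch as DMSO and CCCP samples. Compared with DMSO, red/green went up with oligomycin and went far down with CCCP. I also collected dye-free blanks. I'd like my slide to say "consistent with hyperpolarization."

Keep that wording. An increase becomes uninterpretable when the uncoupler control is absent, flat or itself increased, as can occur in Prototheca wickerhamii. In your HeLa cells, CCCP drove the ratio down in the same batch, which supports reading the scale normally. Subtract the blanks, calculate red/green, and divide each oligomycin value by its paired DMSO value. Put those fold changes beside the CCCP values on the slide. If you later want a definite claim, confirm it using a second potential dye with its own uncoupler control.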